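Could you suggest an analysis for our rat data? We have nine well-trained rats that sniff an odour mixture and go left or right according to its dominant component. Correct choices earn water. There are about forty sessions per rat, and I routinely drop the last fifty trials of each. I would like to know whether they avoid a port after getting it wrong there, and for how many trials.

Sort trials by engagement first. Rats can ignore the odour, camp at one port and recover mid-session, which trimming misses. Those bouts are so rich in errors that real avoidance can come out as repetition.

1. Fit each rat with a GLM-HMM, a hidden-state logistic model, using mixture and bias inputs. Compare one to four states on held-out sessions, restarting each fit several times. Left and right camping may need separate states.

2. Label states with steep psychometric curves and few easy mistakes as engaged. Assign trials at posterior 0.8, then try other cutoffs.

3. Regress choice on session bias, mixture, and seven lags each of rewarded and unrewarded choices (right +1, left −1, otherwise zero). Build lags before splitting. Negative error weights mean avoidance. Lead with the engaged fit, showing disengaged and pooled fits, intervals and error counts beside it.

4. Look for flat, positive error weights and repetition that increases along error runs. Either suggests your engaged set remains contaminated.

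5. Put simulated rats with state changes but no history dependence through everything, to see how much avoidance the sorting alone produces.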